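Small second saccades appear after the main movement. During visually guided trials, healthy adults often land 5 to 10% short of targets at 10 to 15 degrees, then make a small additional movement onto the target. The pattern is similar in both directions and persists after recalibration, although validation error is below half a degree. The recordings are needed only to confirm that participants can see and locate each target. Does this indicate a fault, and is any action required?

No, this is normal, and nothing needs fixing. Healthy saccades to targets at 10 to 15 degrees commonly fall about 5 to 10% short, and a small corrective saccade then brings the eye onto the target. The usual explanation is that the system favors a slight undershoot because it costs less time and effort than overshooting and coming back.

Your numbers correspond to a primary saccade gain of 0.90 to 0.95, leaving corrections of roughly 0.5 to 1.5 degrees, which typically follow within about 100 to 250 ms. The symmetry between directions and the good validation both fit. A calibration error would leave the final gaze position displaced too, whereas your participants end up on the target. Recalibrating makes no difference because the tracker is accurately recording what the eyes do.

For your purpose, score where gaze settles after any correction. A reasonable rule is that gaze must come within about 2 degrees of the target within 800 to 1,000 ms of its appearance and stay for at least 100 to 200 ms. Use a smaller window if neighboring targets would otherwise overlap. The one thing to avoid is judging success by the first landing point with a tight window, since that would fail people who saw and located the target perfectly well. If your software already accepts the final fixation, leave it as it is.

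There is also no need to ask participants to reach the target in one movement, as the correction is automatic and they are usually unaware of it. An individual recording would deserve a second look only if it departed clearly from this pattern, for example by repeatedly missing targets on one side or needing several large steps to arrive.

Keep the recordings you have and carry on collecting. For the methods, it is enough to say that target acquisition was assessed from final fixation position, allowing for corrective saccades.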